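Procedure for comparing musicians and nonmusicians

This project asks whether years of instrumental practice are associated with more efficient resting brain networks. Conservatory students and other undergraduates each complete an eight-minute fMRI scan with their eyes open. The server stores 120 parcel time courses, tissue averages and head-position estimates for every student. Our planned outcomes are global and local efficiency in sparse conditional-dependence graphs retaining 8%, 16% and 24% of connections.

Each parcel's time course combines neural activity with widespread intensity changes produced when the head shifts. Students move by different amounts, and graphical lasso passes those differences into metrics at about 5–25% density. Only denser graphs largely escape.

1. Remove drift, white matter, cerebrospinal fluid and 24 movement regressors (six parameters, their lagged copies, and both sets squared). This provides a partial cleanup.

2. Before fitting, regress each parcel on an intercept and the global mean, retaining the residuals. This crucial step lessens motion dependence, while entering the mean as another parcel leaves it as it was.

3. Save a branch that skips step 2, because it can bias group contrasts.

4. Set individual penalties for matched densities spanning 2–50%, so that edge counts are comparable.

5. Correlate efficiency with mean framewise displacement throughout, comparing branches by a paired bootstrap of students. Step 2 needs verifying because its evidence base is small.

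6. Model efficiency ~ group + mean displacement + mean pairwise correlation to limit remaining confounding. Real effects may shrink if musicianship tracks stillness.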